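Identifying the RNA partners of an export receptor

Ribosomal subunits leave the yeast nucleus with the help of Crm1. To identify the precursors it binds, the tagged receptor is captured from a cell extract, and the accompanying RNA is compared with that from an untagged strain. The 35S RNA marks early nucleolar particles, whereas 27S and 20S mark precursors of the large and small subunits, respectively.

Recovery depends on the buffer. Tris/acetate/magnesium/Triton mixtures, although reliable for assembly factors, can lose all three RNAs from Crm1. Instead, bind and wash in 25 mM sodium phosphate (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM sodium vanadate and 0.2% NP-40, protecting the extract with protease and RNase inhibitors. Supplementary Ran is unnecessary. Use the complete formulation, because the evidence is limited and the decisive component is unknown. Whenever bait appears without 27S and 20S, compare both buffers on one extract before interpreting any absence.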